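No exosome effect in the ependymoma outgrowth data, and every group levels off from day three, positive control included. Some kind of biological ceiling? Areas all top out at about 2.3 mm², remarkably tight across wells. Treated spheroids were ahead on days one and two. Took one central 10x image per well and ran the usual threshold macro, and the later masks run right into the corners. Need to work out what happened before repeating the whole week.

The ceiling is almost certainly my field of view. A 10x image about 1.5 mm across covers roughly 2.3 mm², and masks reaching the corners mean the frame is full. That would explain the tight values and the positive control levelling off, so day three onwards can't tell me whether the exosomes worked.

I can confirm it by multiplying the calibrated image width by its height, then overlaying a few late masks on the raw images.

- If cells reach the edges, the outgrowth has left the frame. Those areas are only lower bounds, and reanalysis won't recover them.
- If the masks include empty background, the threshold is failing. I can fix that and rerun wherever the whole outgrowth is visible.

Days one and two should be usable wherever the masks clear the borders. I'll normalise to starting spheroid size and test the early lead, treating it as provisional. If I still have the plates, live or fixed, tiling them could recover an endpoint.

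For any repeat, I'll use 2x or 4x, or stitched 10x tiles with 10 to 15% overlap, and image every 12 hours through day two. I'll also make the macro flag masks touching a border, and check the positive control daily so I can widen the imaged area in time.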